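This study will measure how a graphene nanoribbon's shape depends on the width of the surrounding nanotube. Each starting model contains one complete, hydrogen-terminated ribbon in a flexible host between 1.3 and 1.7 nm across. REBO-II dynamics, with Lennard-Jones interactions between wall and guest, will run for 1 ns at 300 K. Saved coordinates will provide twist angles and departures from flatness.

We will use the standard C–H parameters. Carefully limited weakening matters when hot precursors must shed hydrogen to fuse while retaining enough to avoid closing into cages. Here the ribbon is already built and remains at room temperature, so no reaction needs accelerating and its edge caps should stay attached.

After discarding equilibration frames, we will calculate twist per nanometer and the mean distance of ribbon atoms from a fitted plane. Both will be reported against host diameter, with uncertainties from independent runs. Any bending will be interpreted as the conformation of an intact, confined ribbon.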